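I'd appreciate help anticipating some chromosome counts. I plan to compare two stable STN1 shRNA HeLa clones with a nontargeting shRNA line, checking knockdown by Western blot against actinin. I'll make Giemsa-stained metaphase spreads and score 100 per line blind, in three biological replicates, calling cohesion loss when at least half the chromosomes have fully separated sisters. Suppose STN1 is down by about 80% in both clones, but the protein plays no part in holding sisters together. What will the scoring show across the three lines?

In a metaphase spread, sister chromatids stay joined at the centromere by cohesin, even after the arms have opened. Prolonged mitotic arrest or harsh hypotonic treatment and spreading can separate some sisters, so normal HeLa preparations have a small background of apparent cohesion loss.

Could STN1 depletion raise your score indirectly? STN1 supports telomere maintenance and replication, so losing it can cause occasional breaks, fusions or fragile telomeres. Those affect individual chromosomes, however, whereas your threshold requires complete separation of at least half the chromosomes in a cell, roughly 35 or more in HeLa. Scattered damage will not meet that criterion, and preparation effects should be shared by lines processed alike.

You should therefore see similarly low cohesion loss in all three lines, as a rough estimate a few spreads per hundred. Counts will fluctuate by a few between replicates, with no consistent increase in either knockdown clone. The Western will show about 20% of control STN1 relative to actinin, while most spreads retain normally joined sisters.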